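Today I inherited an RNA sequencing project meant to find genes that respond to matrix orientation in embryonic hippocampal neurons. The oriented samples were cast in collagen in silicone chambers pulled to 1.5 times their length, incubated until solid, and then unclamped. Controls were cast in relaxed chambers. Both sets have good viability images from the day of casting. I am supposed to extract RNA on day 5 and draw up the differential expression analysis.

This comparison only works if both groups contain similarly healthy neurons, and I doubt that they will. The stretched chambers recoiled on solid collagen, which can leave few neurons alive by day 3 even when the first stain looks good. My gene list could reflect injury and the selection of survivors. Normalization cannot separate those effects from orientation, because every oriented sample had the same treatment.

I will ask for new gels before paying for libraries. We will load the cold cell mixture into chambers stretched by 30–40%, unclamp after roughly five minutes at room temperature, and finish gelation for 30 minutes at 37 °C. The timing matters most, since short fibrils can still reorient in the fluid and the neurons are spared. The latest safe moment is unknown, so I will use labelled collagen to find the earliest release that aligns our batch.

Before extracting, I want sister gels to match relaxed controls in live/dead and metabolic assays at day 3 or later. I will confirm alignment separately at several depths.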